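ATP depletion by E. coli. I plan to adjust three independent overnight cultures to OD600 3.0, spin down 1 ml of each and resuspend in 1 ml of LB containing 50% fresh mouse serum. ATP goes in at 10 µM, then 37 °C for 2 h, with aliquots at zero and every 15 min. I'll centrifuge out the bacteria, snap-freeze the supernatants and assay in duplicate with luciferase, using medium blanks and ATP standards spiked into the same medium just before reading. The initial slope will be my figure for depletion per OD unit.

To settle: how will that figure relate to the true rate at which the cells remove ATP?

The figure will overestimate the bacterial rate, possibly by a large margin, because it includes ATP destroyed by the serum.

Spontaneous hydrolysis in plain broth would be negligible over 2 h at 37 °C. Fresh mouse serum, however, contains active nucleotide pyrophosphatases and other ATP-degrading enzymes. At 50%, it could clear much of a 10 µM dose within roughly minutes to tens of minutes, with no bacteria present. Medium blanks measure only background light, and standards spiked just before reading correct for effects on luciferase, so neither captures the loss during incubation. Dividing by OD then credits it all to the cells.

I'll run cell-free medium with the same serum batch and 10 µM ATP alongside, handled identically, and sample every few minutes at first. Aliquots and standards need prompt quenching, since the enzymes survive freezing. If decay is roughly first order, I'll subtract the cell-free rate constant before normalising to OD. If serum dominates the loss, I'll need to omit it or use heat-treated serum checked for residual activity.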